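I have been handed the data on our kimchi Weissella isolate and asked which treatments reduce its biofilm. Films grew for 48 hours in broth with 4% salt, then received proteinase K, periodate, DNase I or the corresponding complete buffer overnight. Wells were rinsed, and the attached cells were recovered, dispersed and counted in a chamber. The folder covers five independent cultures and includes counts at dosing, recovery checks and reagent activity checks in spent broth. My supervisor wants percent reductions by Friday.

My first question is whether a treatment could change the signal per cell. With crystal violet it could. Protease or periodate can make an established film stain more heavily, possibly because the layer loosens, stays attached and takes up extra dye. Percent reduction in absorbance then misrepresents the change in biomass.

These numbers, however, are chamber counts of attached cells. Dye uptake plays no part, and a loosened cell still counts once. The ordinary calculation is right, and I have no need for dye blanks or photographs of stained wells.

Here is what I will do.

1. I will read the recovery checks as routine quality control, then convert the counts to cells per well using the chamber volume, dilution and recovered volume.

2. I will average replicate wells within each culture and pair each treatment with its own buffer control.

3. I will calculate percent reduction = 100 × (1 − treated count / control count) for every pair, keeping any negative values.

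4. I will analyse the paired log counts with two-sided tests, allow for the three comparisons, and convert the estimates and confidence intervals back to percentages. My sample size is the five cultures.

5. I will compare the final counts with those at dosing. A fall below the starting count indicates net removal, while a count that merely lags behind a growing control could reflect slowed accumulation.

6. I will consult the activity checks before describing any reagent as having no detectable effect.

DNase gets the same attention as the others. DNA can be structural in a lactic acid bacterial film of this age, and salt alone is no reason to assume that the enzyme failed. I cannot predict the pattern for this strain, but a clear drop in cells will support a role for that reagent's target. Friday's table will give the percent reductions as requested.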